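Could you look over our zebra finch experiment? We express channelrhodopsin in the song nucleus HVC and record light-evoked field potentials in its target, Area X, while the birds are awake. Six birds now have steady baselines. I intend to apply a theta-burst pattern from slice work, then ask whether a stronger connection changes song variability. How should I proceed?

Evoked responses follow slice predictions in some awake preparations and barely budge in others. In the mouse orbitofrontal–dorsomedial striatal pathway, theta-burst and 5 Hz do almost nothing, while minutes of 60 Hz strongly depress responses. That evidence is thin and findings vary between labs, so test your finches directly.

Compare several patterns your opsin can follow against time-matched birds receiving test pulses alone, recording half an hour on either side of induction. Calculate each bird's percentage amplitude change, then the stimulated-minus-control difference with a confidence interval. Study song once a pattern demonstrably works.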